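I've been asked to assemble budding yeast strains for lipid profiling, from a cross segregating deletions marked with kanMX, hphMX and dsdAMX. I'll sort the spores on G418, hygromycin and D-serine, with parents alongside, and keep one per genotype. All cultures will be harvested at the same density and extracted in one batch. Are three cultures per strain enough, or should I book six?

Batch drift is the obvious objection, but there is only one extraction. What bothers me more is that every replicate inherits a single identification, made indirectly from growth. Repeating a measurement reduces the noise that arises after a sample is labelled, and does nothing to a mistake in the label.

If my supposed triple mutant is really a double, six cultures will show very precisely that the third gene does nothing. The parents could look perfect throughout, since they don't represent every progeny background.

The label to doubt is dsdAMX, whose plate calls can be wrong far more often than antibiotic calls. The evidence is thin, and neither cause nor direction is known, so the supposed noncarriers need checking too. Before booking anything, I'll run colony PCR on each stock going for profiling, with a flanking primer, a cassette primer and a native-gene primer, giving a different product size for each allele. Both parents and a no-template control go in, and I'll spot-check the antibiotic loci. Then I'll choose the replicate number from the assay's variance, using only strains whose bands confirm their labels.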